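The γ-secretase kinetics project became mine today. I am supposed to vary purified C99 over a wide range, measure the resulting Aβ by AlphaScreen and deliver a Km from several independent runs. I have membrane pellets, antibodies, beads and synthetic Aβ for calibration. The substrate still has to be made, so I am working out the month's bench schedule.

My instinct is to make one large batch and freeze it for consistency. That would put the most informative points at risk. Stored C99 can keep giving a healthy plateau while the foot of the curve turns erratic or steplike, especially after a week at −80°C. I will therefore book a purification for every run, prepare the membranes in parallel, and begin reactions as soon as the eluate is neutralized and quantified.

I also need evidence that the signal tracks product. The likely trouble is two beads binding different Aβ molecules within one aggregate, and my synthetic calibrators would look fine regardless. Each plate will include serial dilutions of real low-substrate reactions, read promptly against C99-matched standards. A fourfold dilution should return a quarter of the concentration. If no range behaves proportionally, I will repeat the preparation. Otherwise I can fit v = Vmax[S]/(Km + [S]).

Could I get away with weekly batches? One laboratory's qualitative observation does not make six days safe, so any frozen leftovers must pass that same check.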